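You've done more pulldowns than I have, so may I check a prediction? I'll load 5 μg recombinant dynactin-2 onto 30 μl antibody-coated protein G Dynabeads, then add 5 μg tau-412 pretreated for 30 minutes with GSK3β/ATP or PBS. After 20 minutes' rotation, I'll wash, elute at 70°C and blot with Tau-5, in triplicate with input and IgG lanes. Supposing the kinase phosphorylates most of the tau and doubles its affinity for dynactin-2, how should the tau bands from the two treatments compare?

Let's follow the tau. For 30 minutes it collects phosphates, then meets the beads for 20 more. With purified proteins there is no appreciable phosphatase, so it stays modified, and 70°C elution won't strip those phosphates. Tau-5 recognises it largely regardless of phosphorylation. Kinase and ATP travel with it and could modify dynactin-2, but that would have to alter binding substantially during a short, diluted incubation, which we have no particular reason to expect.

Does our tau find the sites already full? We have roughly 115 pmol of tau and probably a few tens of picomoles of captured dynactin-2. Assuming a few hundred microlitres, tau is at roughly 0.5 μM. Occupancy is about T/(Kd + T), where T is free tau, so halving a Kd of 5 μM gives about 1.8 times the binding, while halving one of 0.5 μM gives about 1.3 times. To erase the difference, we'd need a Kd in the tens of nanomolar or below. That is possible, but a weaker interaction is more plausible for a disordered protein like tau.

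Next come the washes, when free tau disappears and bound tau starts leaving. If phosphorylation works by slowing dissociation, the modified tau survives better, widening the gap, potentially beyond twofold. Brief, equally timed washes limit this effect.

So we should expect a stronger tau band after GSK3β/ATP, roughly one and a half to two times the PBS signal, although the ratio isn't a direct affinity measurement. It will probably also run slightly higher or broader, as will its input. We should integrate the whole shifted band, subtract the matching IgG background and normalise to input, which should show similar total tau for both treatments.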